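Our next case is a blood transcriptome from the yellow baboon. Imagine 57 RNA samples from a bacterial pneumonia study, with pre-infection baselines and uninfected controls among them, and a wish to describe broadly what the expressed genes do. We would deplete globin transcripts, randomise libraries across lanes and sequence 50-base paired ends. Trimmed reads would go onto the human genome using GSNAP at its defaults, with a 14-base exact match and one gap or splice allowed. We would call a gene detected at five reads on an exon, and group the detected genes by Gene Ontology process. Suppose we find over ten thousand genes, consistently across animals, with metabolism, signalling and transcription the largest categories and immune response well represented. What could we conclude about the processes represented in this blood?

GSNAP places a read by finding a short exact match and extending it while tolerating mismatches. We might worry about using a human reference, but baboon and human coding sequences differ by only a few per cent. A 50-base read will typically carry roughly one or two differences, usually leaving a 14-base stretch intact, and its mate helps to place it. We will lose some reads from divergent untranslated regions and rapidly evolving families, including certain immune receptors. That would matter for a complete gene inventory, but with detection requiring only five reads, it is unlikely to rearrange categories containing hundreds or thousands of genes.

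We can therefore conclude that this blood expresses a broad repertoire of genes for metabolism, signalling and transcription, with a substantial immune component, as we would expect of leukocytes. Consistency across animals supports this as a general description of the sampled blood. The category sizes count detected genes and partly reflect how broad each annotation is. To learn which processes change with pneumonia, we would next compare infected samples with baselines and controls.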